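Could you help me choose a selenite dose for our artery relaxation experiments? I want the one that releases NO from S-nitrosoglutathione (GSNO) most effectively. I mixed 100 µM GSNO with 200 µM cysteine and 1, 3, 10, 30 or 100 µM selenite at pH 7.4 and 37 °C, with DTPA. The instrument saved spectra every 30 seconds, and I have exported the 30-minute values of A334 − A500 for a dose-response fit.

Go back to the saved spectra before fitting anything, because those final values could rank your doses backwards. From about 10 µM selenite upward, cysteine can finish off GSNO in roughly five minutes or less. Secondary products then lift the absorbance to a steady plateau that survives the A500 subtraction, so a completed reaction can appear half done.

For each dose, plot A = A334 − A500 against time. Calculate the fraction decomposed as (A_start − A_min)/A_start, using GSNO alone for A_start, and note when the minimum occurs. Wherever the trace rebounds, this fraction is a lower bound. Check that the 334 nm band has vanished at the minimum, and look for rising uncorrected A480 as evidence of products.

Next, fit just the descent to A(t) = c + a·exp(−bt) and build your dose curve from b, since extent saturates. Even 1–3 µM may decompose nearly everything, so choose by how quickly you need release. Confirm release with a Griess assay, and recheck the timing in your organ bath buffer.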